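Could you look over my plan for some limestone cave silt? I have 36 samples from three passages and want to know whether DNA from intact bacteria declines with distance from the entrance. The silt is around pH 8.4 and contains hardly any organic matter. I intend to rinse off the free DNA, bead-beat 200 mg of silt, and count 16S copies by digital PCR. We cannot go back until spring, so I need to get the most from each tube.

Even 200 mg of silt can cost more DNA during lysis than its attached cells supply. Start by washing cells into phosphate buffer, removing silt at 500×g, and pelleting the supernatant at 10,000×g. Bead-beat that pellet.

Adding solids back can benefit soil, compost and sludge but ruin sediment recovery. Evidence is thin and laboratories disagree, so first spike spare replicates with whole gram-positive and gram-negative cells. Using identical buffers, compare recovery from pellet, silt and both combined. If combining lowers recovery below the pellet's, keep the silt out or extract it separately.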